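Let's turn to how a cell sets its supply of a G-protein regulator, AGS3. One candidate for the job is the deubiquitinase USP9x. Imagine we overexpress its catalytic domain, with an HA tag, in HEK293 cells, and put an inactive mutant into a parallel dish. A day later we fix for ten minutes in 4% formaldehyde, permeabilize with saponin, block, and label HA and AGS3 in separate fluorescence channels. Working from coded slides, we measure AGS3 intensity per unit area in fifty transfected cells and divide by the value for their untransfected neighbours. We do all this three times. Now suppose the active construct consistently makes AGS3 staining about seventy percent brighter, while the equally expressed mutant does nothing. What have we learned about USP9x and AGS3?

Quantitative immunofluorescence works best in adherent cells of similar shape, with an antigen that stays put after fixation and remains accessible to antibody. Your material fits reasonably well. AGS3 is cytoplasmic or on the cytoplasmic face of membranes, so formaldehyde should retain it and saponin should expose it.

HEK293 cells can round up, which raises intensity per area without adding protein. However, a 70% increase would require the same signal to occupy about 40% less area, only with the active construct. That would be conspicuous in your images, and integrated intensity per cell would settle it.

I also wondered whether a free catalytic domain might stabilize proteins indiscriminately. A general 70% rise in protein concentration within a day is implausible, since most cellular protein is already long-lived. Action on a range of short-lived ubiquitinated proteins is more credible, and the mutant does not exclude it. That limits claims of selectivity, but the AGS3 increase would still be real.

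You have learned that the USP9x catalytic domain raises AGS3 staining, most likely its abundance, in a way that requires catalytic activity. This supports USP9x as a candidate regulator and fits protection from ubiquitin-dependent degradation. It does not yet show that AGS3 is a direct substrate or that endogenous USP9x normally sets its level. Depleting USP9x and measuring AGS3 abundance, turnover and ubiquitination would be the next step.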